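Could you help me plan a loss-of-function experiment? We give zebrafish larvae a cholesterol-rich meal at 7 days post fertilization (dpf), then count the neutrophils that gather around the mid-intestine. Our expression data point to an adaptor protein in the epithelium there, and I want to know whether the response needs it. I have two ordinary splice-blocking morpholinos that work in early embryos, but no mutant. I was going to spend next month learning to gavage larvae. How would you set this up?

Put the morpholino in the water. Oligo injected into eggs has largely worn off by 7 dpf, but you need neither gavage nor a carrier. Specialized mid-intestinal enterocytes take up luminal contents by pinocytosis, and although you might expect the oligo to stay in endosomes, enough reaches its target to give useful partial knockdown.

1. Dilute the morpholino to 20 µM in fish water, which takes 20 nmol per millilitre. Give siblings a matched control oligo.
2. Immerse the larvae at 6 dpf for 24 hours. If the adaptor is stable, allow about 48 hours of exposure before scoring.
3. Feed at 7 dpf, keeping the oligo in the water throughout the challenge.
4. Locate uptake with a fluorescein-tagged oligo. It should mark the same segment as horseradish peroxidase, stained histochemically after a two-hour soak at 10 mg/ml. Flow cytometry should place it in cytokeratin-positive epithelium, and not in macrophages or neutrophils.
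5. Pool 50–100 dissected intestines from larvae given tagged splice blocker, sort the fluorescein-positive cells, and compare them with tagged-control cells by quantitative RT-PCR. Whole-larva RNA would bury the effect under unaffected tissue.
6. As a positive control, soak larvae expressing intestinal GFP in untagged anti-GFP morpholino for 48 hours. Look for a partial fall in corrected fluorescence, calculated as integrated density − (area × mean background).
7. Count neutrophils at the uptake segment. Confirm any change with your second oligo and a concentration series that includes 20 µM.
8. Add fluorescent microspheres to the food to exclude altered intake or transit.

The evidence for soaking covers few targets, so measure your own knockdown. Do not assume that it extends to the anterior intestine, other organs or other ages, or that it survives washout. If the response is unchanged, residual adaptor may be sufficient, and you will need a mutant to decide.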